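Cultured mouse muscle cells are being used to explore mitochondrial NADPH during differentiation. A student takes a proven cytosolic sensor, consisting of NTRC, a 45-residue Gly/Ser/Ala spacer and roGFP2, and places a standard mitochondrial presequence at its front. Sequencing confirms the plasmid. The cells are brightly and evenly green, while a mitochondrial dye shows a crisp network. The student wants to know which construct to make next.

Such images arise when a sensor is made and folds but remains in the cytosol. The spacer is the first suspect, because a long flexible linker can prevent organelle targeting without harming sensing. Cut it to 30 residues and keep the presequence. At that length, NTRC–roGFP2 can accumulate in mitochondria and responds just as well to NADPH. A stronger presequence is the tempting repair, but it is untested and leaves the likely cause in place. The evidence is limited and qualitative, so compare both lengths against the dye in these cells.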